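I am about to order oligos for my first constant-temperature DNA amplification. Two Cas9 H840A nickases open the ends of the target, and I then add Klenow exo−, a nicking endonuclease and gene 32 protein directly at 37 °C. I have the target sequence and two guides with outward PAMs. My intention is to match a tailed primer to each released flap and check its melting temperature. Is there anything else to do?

Yes. After the roughly 16 flap-matching bases, carry each primer's 3′ end inward until the added stretch alone has a nearest-neighbor Tm over 50 °C, typically 15–25 bases. The flap portion's Tm hardly matters. Bound Cas9 appears to stop Klenow at the opposite site, leaving a copy that offers the other primer nothing except this inward stretch, and gene 32 protein weakens that pairing. Flap-only primers can thus start copying without ever going exponential. The threshold is empirical, so compare several lengths if you change enzymes or temperature.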